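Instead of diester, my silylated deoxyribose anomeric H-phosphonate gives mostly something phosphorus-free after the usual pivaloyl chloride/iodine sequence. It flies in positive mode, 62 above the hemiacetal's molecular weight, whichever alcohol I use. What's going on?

That is very likely the N-glycosyl pyridinium salt. Losing hydroxide (17) from the hemiacetal and adding pyridine (79) gives a permanent cation 62 higher, with no phosphorus and no dependence on the alcohol. Activation turns your anomeric phosphorus group into a good leaving group, and a silylated 2-deoxyfuranose ionises so easily that the solvent captures it.

A proton spectrum should confirm it, with pyridinium signals at roughly 8 to 9.3 ppm and a downfield anomeric proton lacking phosphorus coupling. To find out when it forms, take phosphorus NMR and mass spectra before activation, a minute or two after the pivaloyl chloride, and after the iodine. Activation is my bet, but iodine oxidation also passes through intermediates that are excellent leaving groups.

Replace pyridine in both stages with 2,6-lutidine, whose methyl groups hinder attack at carbon, and use toluene for the drying coevaporations. Dissolve the H-phosphonate in dry lutidine (1 to 2.4 mL per 0.1 mmol) with 4 to 5 equivalents of alcohol, then add 2.5 to 4.5 equivalents of pivaloyl chloride dropwise at room temperature. Allow about a day, but follow it by phosphorus NMR from the start and oxidise as soon as coupling is complete. Use 1.5 equivalents of iodine in 50:1 lutidine/water for an hour at 0 °C, then quench with thiosulfate in triethylammonium bicarbonate.

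About 40% would be a good yield, and your sugar may be too reactive for that, so start small. A hindered base suppresses trapping but not ionisation, so you may get hemiacetal, glycal or glycoside instead. If so, try dichloromethane or acetonitrile with about 5 equivalents of lutidine and 1.2 to 1.5 of pivaloyl chloride, starting at around minus 30 °C and warming as needed. If the diester survives until the iodine, oxidise cold in aqueous THF with triethylamine as the base, and quench promptly.

I'd give that only a couple of attempts before changing route. React the hemiacetal with your alcohol's cyanoethyl phosphoramidite, oxidise cold with tert-butyl hydroperoxide, and remove the cyanoethyl group with base straight away, since the neutral triester is more fragile than the anion. If your synthesis allows it, replacing the silyl groups with esters such as toluoyl tackles the underlying problem by slowing ionisation.

Even the desired diester will be delicate, so keep it cold as a salt, and purify it quickly on reversed phase with triethylammonium bicarbonate.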